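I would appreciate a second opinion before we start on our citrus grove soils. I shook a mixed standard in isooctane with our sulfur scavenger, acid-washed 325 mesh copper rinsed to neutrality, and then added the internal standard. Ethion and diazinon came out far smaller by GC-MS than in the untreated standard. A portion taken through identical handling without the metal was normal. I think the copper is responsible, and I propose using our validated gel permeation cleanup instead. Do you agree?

I agree with both your diagnosis and your remedy. Giving up on copper is premature when someone predicts heavy losses for coarse granules from what powder does. Granules of 10–40 mesh, activated with acid and washed well, should leave around 85–90% of these pesticides in a solvent standard after a cold overnight hold. Their smaller surface area is the likely reason, though that is unproven.

However, 325 mesh means particles of about 45 µm or less. You used fine powder, which is known to degrade ethion and diazinon. Your metal-free control also argues against evaporation or losses on glassware, so the straightforward reading holds.

Move to gel permeation as you proposed. First, verify that the collection window includes your pesticides and ends before sulfur elutes. Next, process a blank and three spiked aliquots of soil extract. Calculate percentage recovery as 100 × (amount found − native amount) / amount added. Finally, look for leftover sulfur at m/z 64 and 256. If it is absent and the recoveries meet your normal criteria, run the soils.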